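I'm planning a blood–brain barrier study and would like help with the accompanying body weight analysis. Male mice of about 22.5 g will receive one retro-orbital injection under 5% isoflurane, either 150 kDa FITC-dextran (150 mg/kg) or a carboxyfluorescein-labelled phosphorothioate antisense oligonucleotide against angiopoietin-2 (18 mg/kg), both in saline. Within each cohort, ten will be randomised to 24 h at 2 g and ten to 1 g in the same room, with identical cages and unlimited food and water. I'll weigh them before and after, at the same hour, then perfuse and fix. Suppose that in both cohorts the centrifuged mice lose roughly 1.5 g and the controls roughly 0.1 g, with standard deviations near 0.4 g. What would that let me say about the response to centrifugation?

Your centrifuged mice would be losing about 1.4 g more than controls, or roughly 6% of starting weight. With ten per group, the standard error of that difference is about 0.18 g, giving a 95% confidence interval of roughly 1.0 to 1.8 g in each cohort.

I did consider whether the injections could be responsible. Dextran can provoke reactions, phosphorothioate oligonucleotides can be inflammatory, and anaesthesia can briefly suppress feeding. However, the 1 g mice receive the same treatment and lose almost nothing, and these single doses would be expected to be well tolerated. To mislead you, an injection would have to be nearly harmless at 1 g yet cause over a gram of loss at 2 g, and two chemically very different agents, or the brief anaesthetic, would have to do so equally in both cohorts. That is much less likely than a shared response to centrifugation.

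The more relevant limit is what the lost weight represents. A mouse this size eats roughly 3 to 4 g a day and drinks a similar amount, so reduced intake, emptier guts and some water loss could readily account for 1.5 g. Vestibular disturbance at the start of centrifugation commonly suppresses feeding, even with food freely available. This is part of the response you are measuring, although stationary controls cannot separate the increased gravity from the accompanying rotation and vibration.

You could therefore say that 24 hours of centrifugation at 2 g caused an acute weight loss of about 6% relative to matched controls, reproduced in both tracer cohorts. Analyse weight change with centrifugation, cohort and their interaction as terms, and report the difference with its interval. Reduced eating and drinking is the likeliest explanation, which weighing food and water would help confirm. The weights alone would not establish tissue wasting or any change in barrier permeability.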